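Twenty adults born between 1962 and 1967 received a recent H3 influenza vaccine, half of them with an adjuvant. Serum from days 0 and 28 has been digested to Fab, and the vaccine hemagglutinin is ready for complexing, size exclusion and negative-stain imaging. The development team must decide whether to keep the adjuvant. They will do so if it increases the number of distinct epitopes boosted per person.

These birth years imply decades of exposure to older H3 strains. To see how that affects the count, follow an antibody from cell to micrograph.

A memory B cell carries many receptors, so avidity lets a weakly binding vaccine antigen activate it. The resulting antibody may still prefer the strain that primed it. Digestion to Fab removes avidity, and size exclusion removes free Fab. Without rebinding, complexes decay as dC/dt = −k_off × C, leaving the fraction exp(−k_off × t). After 30 minutes, that is 84% at 0.0001 per second, 17% at 0.001, and essentially zero at 0.01.

Neither Fab concentration nor incubation time enters this expression. However, k_off depends on the antigen, so an older strain may retain Fabs that the vaccine strain loses. An adjuvant that boosts those antibodies could look useless on vaccine antigen alone. The procedure follows from this.

1. Express trimeric ectodomains of the vaccine H3 and of likely earlier exposures, such as strains from 1968 and 1997.
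2. Pair both bleeds with each antigen separately, since strains look alike in stain. Each antigen needs its own baseline to distinguish boosting from existing immunity.
3. Incubate about 500 µg of Fab/Fc digest with 10 µg of antigen for 16–20 hours at room temperature. Purify by size exclusion and stain promptly at about 20 µg/mL, with equal delays.
4. Collect 100,000–400,000 particles per complex. Estimate occupancy from side views and resolve neighboring sites by three-dimensional classification.
5. For each donor, count once every site that appeared or increased on any antigen. Compare these totals between groups, treating unseen sites as undetected.

Direct evidence for such misses is thin, and purification loss remains an untested explanation. Before deciding on the adjuvant, check sites found only on older strains by competition assays on paired sera and, where possible, monoclonal Fab kinetics on both antigens.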